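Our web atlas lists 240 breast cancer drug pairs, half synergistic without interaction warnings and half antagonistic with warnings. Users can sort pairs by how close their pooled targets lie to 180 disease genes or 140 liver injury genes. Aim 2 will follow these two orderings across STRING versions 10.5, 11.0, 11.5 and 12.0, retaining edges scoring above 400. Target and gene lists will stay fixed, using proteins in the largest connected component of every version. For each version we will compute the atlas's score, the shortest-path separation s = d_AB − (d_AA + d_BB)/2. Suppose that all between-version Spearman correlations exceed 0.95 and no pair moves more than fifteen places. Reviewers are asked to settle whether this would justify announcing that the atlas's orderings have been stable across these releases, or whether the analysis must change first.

The claim is that the orderings users see have changed little across four releases, so I need to ask whether these results could appear without that being true.

A very permissive edge cutoff would put almost every protein within a step or two of every other, flattening the scores into ties, while a severe one would fragment the network and leave only its best studied core. At 400, STRING is well connected and paths are short, but s averages distances involving 140 or 180 genes, so it can still vary finely. Tightly packed scores would also tend to make ranks easier to shuffle.

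Could the two classes manufacture the correlation? If synergistic and antagonistic pairs occupied separate halves of the list, random shuffling within each half would still give a Spearman correlation near 0.75. But it would not give 0.95, or keep every pair within fifteen places out of 240. That bound also excludes a few wild movers hidden by a good overall correlation.

The score itself gives me more pause. With few targets and many genes, s may reflect how central or clustered the targets are more than anything specific to cancer or liver injury. Degree-matched randomisation would matter for a claim of biological specificity, but substituting a corrected score would test an ordering the atlas doesn't display. Likewise, successive releases share much of their evidence, which could explain stability without making it untrue. Fixing the protein lists isolates the changing edges, and merely sets the scope of the statement.

I am confident that the analysis can stand. Those results would justify announcing that both orderings were stable across STRING 10.5 to 12.0, for the shared proteins and edges scoring above 400, with all correlations above 0.95 and no shift beyond fifteen places.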